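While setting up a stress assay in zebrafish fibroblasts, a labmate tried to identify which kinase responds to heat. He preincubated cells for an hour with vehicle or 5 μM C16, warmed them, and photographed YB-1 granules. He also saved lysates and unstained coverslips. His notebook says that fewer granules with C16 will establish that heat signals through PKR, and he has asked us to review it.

That conclusion could mistake a failure of assembly for a failure of signaling. His pretreatment can all but erase granules while eIF2α remains fully phosphorylated, even with arsenite, a stress that relies mostly on HRI. Sensitivity to C16 therefore cannot identify the kinase.

He should first stain the spare coverslips for HuR, using an antibody validated in zebrafish, and add unheated drug and vehicle controls. For each cell he needs the mean nuclear signal divided by the mean cytoplasmic signal. C16, like actinomycin D, can lower this ratio as HuR leaves the nucleus along with TIA-1. The arriving proteins are thought to bind free mRNA and discourage its aggregation.

He should plot YB-1 granule signal against that ratio and probe his lysates for phospho-eIF2α. Granule loss with sustained phosphorylation would indicate a downstream or parallel block, and a falling ratio would make relocation a candidate explanation. Genetic depletion would test PKR more directly.

The relationship is a correlation from one rat line, so these measurements must establish whether heated fish cells share it.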